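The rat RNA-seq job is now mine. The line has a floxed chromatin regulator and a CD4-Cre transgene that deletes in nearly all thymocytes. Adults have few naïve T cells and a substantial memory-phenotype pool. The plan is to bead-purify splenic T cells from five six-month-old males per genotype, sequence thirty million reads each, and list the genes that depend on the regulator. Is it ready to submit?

Months separate an almost complete deletion from the harvest, and in between the altered cells seem to fare badly. That is an opportunity for selection. If a handful of cells avoid a handicap and then have empty space to grow into, they need not stay a handful.

In CD4-Cre mice, undeleted cells starting below 1% can occupy essentially a whole CD44-high subset, in either lineage and sometimes early in life. I don't know that these rats do likewise, but they have both incomplete deletion and a depleted naïve pool. If they do, I would be sequencing many cells with an intact regulator. Real targets would look unchanged, while the memory signature of the replacements would look like a consequence of deletion within those cells.

So the libraries wait. From young and six-month-old rats, I'll sort naïve, central memory and effector memory phenotypes of both CD4 and CD8 cells, using markers established for rats. Each fraction gets genomic PCR for floxed and deleted alleles. For mixed fractions, I'll measure the floxed exon by qPCR against an unaffected locus and Cre-negative floxed cells. Then I'll sequence a subset with confirmed deletion, preferably from young animals, against its counterpart in controls. Any memory-phenotype pool that retains the gene goes into the report as outgrowth following mutant loss.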